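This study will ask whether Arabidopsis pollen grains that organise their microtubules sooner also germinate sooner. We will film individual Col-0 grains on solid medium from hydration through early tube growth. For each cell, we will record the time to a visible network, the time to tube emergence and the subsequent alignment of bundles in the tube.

Network timing depends chiefly on a reporter that shows filaments before germination. Tubulin fusions are largely diffuse in Arabidopsis grains, including pollen isoforms expressed from native promoters in the corresponding mutants, and would make existing networks appear absent. mCherry-EB1 fusions label neither grains nor tubes. We will therefore use a moderately fluorescent homozygous line of LAT52::mCherry-MBD, the MAP4 microtubule-binding domain reporter.

As marker performance is not consistent between laboratories, two or three lines will first be examined in grains at 10 to 30 minutes and tubes at 2 hours. A line will qualify if its filaments disappear after 15 minutes in 1.5 μM oryzalin, persist in DMSO and resemble wild-type immunostaining. Its germination, tube growth and fertility must also be normal.

Network onset will be the first frame with a central cage-like meshwork. Diffuse signal in dry grains will not be scored. We will correlate onset with emergence time and measure bundle angles against the tube axis, taking all measurements from one qualifying MBD line.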